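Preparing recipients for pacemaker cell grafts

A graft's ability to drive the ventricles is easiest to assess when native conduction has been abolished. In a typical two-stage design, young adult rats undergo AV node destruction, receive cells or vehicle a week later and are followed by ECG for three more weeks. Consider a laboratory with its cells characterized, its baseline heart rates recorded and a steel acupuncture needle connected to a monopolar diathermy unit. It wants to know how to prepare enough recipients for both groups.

The yield of recipients depends chiefly on the electrode. Even a slender needle tends to adhere once energized within myocardium, and extracting it opens a tear that is frequently fatal. Penetration is unnecessary, because surface coagulation reaches the node.

The needle should therefore be replaced with a 0.8 mm wire polished to a rounded end. A much broader tip is dangerous, since one of 2 mm usually contacts the aorta and causes fatal hemorrhage. Through the right third intercostal space, the surgeon displaces the auricle with a cotton swab and seats the wire lightly between the aortic root fat pad and the aorta, avoiding the vessel itself. Coagulation current is delivered at 20 W for 5 seconds and repeated once if block is absent after a minute. Two hours of close observation follow.

Reports are not unanimous, and experience comes mainly from males near 200 g. Each laboratory should check its settings in a pilot, counting how many of all operated rats show block at one, two and four weeks.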